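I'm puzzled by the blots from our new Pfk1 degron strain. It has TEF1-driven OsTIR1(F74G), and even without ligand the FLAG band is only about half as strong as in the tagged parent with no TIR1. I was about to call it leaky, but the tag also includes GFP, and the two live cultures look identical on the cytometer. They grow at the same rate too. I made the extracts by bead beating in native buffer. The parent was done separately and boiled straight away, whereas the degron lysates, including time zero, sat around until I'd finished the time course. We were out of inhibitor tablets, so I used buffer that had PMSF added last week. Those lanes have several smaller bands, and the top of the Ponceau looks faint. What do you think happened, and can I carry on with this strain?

Your Pfk1 was most likely degraded in the lysate, and yes, I'd carry on with the strain. Equal GFP in live cells argues against a twofold leak, while the smaller bands and faint upper Ponceau point to general proteolysis. Bead beating releases vacuolar proteases, and PMSF decays within hours in water, so the degron samples sat unprotected while the parent was safely boiled.

Repeat with both strains side by side, stopping each sample as you collect it. Harvest 2 to 5 OD units, resuspend in cold 20% TCA, and hold on ice or freeze. Bead beat in TCA, pellet the precipitate, wash with cold acetone, and heat in SDS sample buffer for five minutes at 95°C. If the dye turns yellow, add a little Tris base until it's blue again.

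If you need native extracts, snap freeze the pellets and lyse them together in the cold with 1 mM PMSF added just before use, plus pepstatin A and an inhibitor cocktail.

I'd expect the untreated FLAG bands to match after normalising to total protein. Only if the difference persists with intact Ponceau lanes would I revisit leakiness and try a weaker TIR1 promoter.

Redo the depletion time course as well. Your earliest samples sat longest, so that blot can't give you a reliable degradation rate.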